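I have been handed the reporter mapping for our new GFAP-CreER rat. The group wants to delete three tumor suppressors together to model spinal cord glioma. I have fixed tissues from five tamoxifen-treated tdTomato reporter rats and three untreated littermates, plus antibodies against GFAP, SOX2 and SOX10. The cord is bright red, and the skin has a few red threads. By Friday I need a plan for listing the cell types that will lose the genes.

A cell turns red because Cre acted in it or an ancestor, whatever the promoter is supposed to do. My antibodies name only the cells I expect, so I would probably call a red cell on a dermal vessel a Schwann cell.

That matters because a mouse GFAP-CreER line recombines in a small fraction of skin endothelium. Those cells form no lesions after Pten/Trp53 loss, yet produce angiosarcoma in almost every animal when Ptpn12 goes too. I cannot assume our rat behaves alike, so I must measure it.

I will add CD31 to every tissue, starting with head, paw and perianal skin, and include the untreated rats. I will find vessels first and only then look for red, using confocal stacks and nuclear ERG to exclude neighboring cells. For each site, I will report labeled endothelial cells over all those counted. Zero among N gives a 95% upper bound near 3/N, so excluding 0.1% takes about 3,000 cells, spread across sections and rats. Any confirmed labeling puts skin checks on our tumor cohort's schedule.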